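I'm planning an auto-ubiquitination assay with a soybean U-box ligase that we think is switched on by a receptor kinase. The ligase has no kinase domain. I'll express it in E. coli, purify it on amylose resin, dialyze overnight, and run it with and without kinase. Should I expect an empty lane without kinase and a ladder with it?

Best answer: That prediction treats "none added" as "none present". Purified material can bring an activator along from its source, and then the control works nearly as well as the test. A truncated helicase, for instance, can unwind DNA without added ATP, probably using nucleotide that it held on to during the prep.

What your ligase could bring is Ser/Thr phosphate, which no amount of dialysis will remove. Even without a kinase domain, a ligase can be phosphorylated and active straight from E. coli, probably owing to the host's kinases. Nobody knows how general this is, but you might see two ladders and abandon a correct hypothesis.

Make the off state yourself. Keep an as-purified aliquot, and incubate another with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, with a mock beside it. Repurify, then rephosphorylate part using your kinase and 0.2 mM ATP for an hour. Blot all four for phosphate and assay equal amounts. If you're right, the ladder should fade after phosphatase and come back after kinase.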